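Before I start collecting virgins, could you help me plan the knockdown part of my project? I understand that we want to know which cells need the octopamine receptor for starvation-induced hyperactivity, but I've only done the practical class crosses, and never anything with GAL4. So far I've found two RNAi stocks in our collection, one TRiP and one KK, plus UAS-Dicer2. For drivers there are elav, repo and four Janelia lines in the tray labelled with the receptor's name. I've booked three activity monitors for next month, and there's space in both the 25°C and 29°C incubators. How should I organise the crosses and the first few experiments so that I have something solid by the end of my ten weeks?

Test neurons against glia first, then narrow down with the Janelia lines.

- In weeks 1 and 2, expand stocks and cross elav and repo to both RNAis at 25°C, using about eight driver virgins and four males. Cross each parent to its partner's background stock for controls. Start combining elav with Dicer2, which helps KK's long hairpin.
- In weeks 3 to 5, run one knockdown and its two controls at a time, with 32 males each, aged 3 to 5 days. After acclimation, record one fed day, then 36 hours on 1% agar.
- In weeks 6 to 8, test the Janelia lines with the better RNAi, crossing two weeks ahead. Their receptor enhancer fragments might themselves alter behaviour, so compare each driver-only control with background-matched flies lacking it. If one blunts hyperactivity alone, use an unrelated gene's driver covering the same cells.
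- Keep weeks 9 and 10 for repeats, trying 29°C if effects are weak.

Extend your monitor booking now, and confirm early that starved controls become hyperactive.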